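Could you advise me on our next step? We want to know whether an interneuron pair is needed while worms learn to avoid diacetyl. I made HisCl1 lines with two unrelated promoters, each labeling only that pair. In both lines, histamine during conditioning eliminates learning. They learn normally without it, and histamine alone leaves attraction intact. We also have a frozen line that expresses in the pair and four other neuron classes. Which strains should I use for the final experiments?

Use your two specific lines, and leave the other in the freezer.

Narrow expression becomes a worry when silencing leaves learning intact, because other neurons may be covering for the missing pair. In that event, you would look for a defect in a broader line, knock down HisCl1 in your candidate, and see whether learning came back. But both of your independent drivers already eliminate learning, so compensation is not concealing anything. Their agreement also makes an insertion effect or unseen expression in another cell an unlikely explanation.

Finish with the standard design. For each line, condition food-deprived animals with or without diacetyl, crossed with or without 10 mM histamine. Wash three times and measure chemotaxis on histamine-free plates. Run nontransgenic worms alongside, repeat on separate days, and confirm the expression pattern in the stocks you assay. Test the odor-by-histamine interaction by two-way ANOVA.

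If the defect repeats and the controls stay normal, report that activity in this pair is required during conditioning under your assay conditions.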